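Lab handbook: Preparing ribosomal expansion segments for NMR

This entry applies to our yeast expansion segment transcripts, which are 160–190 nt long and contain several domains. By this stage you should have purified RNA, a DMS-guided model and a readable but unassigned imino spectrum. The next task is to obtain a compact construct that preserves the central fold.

1. Shorten both ends in 10-nt increments, comparing imino spectra with the full transcript's under matched conditions. Models can misplace helices.
2. Flag new peaks and lost core peaks, since either suggests altered folding.
3. Make asymmetric cuts, including below failed lengths. The fold can return once mispairing leftovers are gone.
4. Wherever adjacent constructs differ, step one end by single nucleotides, even if both failed. Probing can overlook a decisive terminal residue.
5. Check the shortest passing construct against the full transcript by imino NOESY, because 1D peaks can coincide accidentally.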